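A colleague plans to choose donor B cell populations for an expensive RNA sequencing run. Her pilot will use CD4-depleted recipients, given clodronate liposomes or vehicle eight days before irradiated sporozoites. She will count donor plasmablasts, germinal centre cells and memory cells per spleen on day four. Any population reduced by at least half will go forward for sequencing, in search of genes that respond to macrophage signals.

The selection rule needs changing, because all three populations could pass it without having any specific defect. In this model, clodronate can leave the entire splenic B cell compartment much smaller, with plasmablasts the only donor subset that falls detectably beyond it. A population at a quarter of its control count would qualify for sequencing even if all B cells were also at a quarter.

Since the shrinkage varies between laboratories, she should measure total lymphocytes and B cells with counting beads, preferably against empty liposomes, and report both. Similar totals would let her rule stand.

With lower totals, she should convert each population to 100 × its count ÷ that spleen's B cell count. She should also add three or four unimmunized recipients per treatment, because proportional loss of resting donor cells is still an assumption. Matching donor frequencies among their B cells would support the conversion, whereas unaffected donor numbers would favour her original counts.

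If the conversion is supported, she should apply her twofold threshold to the converted values and sequence the populations that still pass.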